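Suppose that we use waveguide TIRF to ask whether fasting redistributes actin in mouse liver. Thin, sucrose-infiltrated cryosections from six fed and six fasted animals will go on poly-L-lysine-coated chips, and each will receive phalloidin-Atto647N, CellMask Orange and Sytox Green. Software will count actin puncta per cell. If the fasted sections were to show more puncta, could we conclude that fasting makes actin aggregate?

The objects being counted are small bright dots, in a specimen exposed to several labels. A label that is faithful by itself need not stay so in company, and a method that lights only a surface gives great prominence to anything deposited there. A counting program accepts deposits as readily as structures.

Here the evanescent field reaches about 150 nm above the chip, and the troublesome companions are the actin and membrane stains. Counts are liable to be too high in both groups. Since the size of the excess is unknown, we cannot assume that it cancels, and a difference in deposits could be reported as a response to fasting.

The conclusion would therefore be unsafe. On waveguide chips, phalloidin used with CellMask leaves dense bright spots that phalloidin alone does not. The mechanism is unknown, but Atto565 conjugates suffer too, so changing the fluorophore is no cure.

Put adjacent sections on separate chips. Stain one with phalloidin at about 1:100 and the other with CellMask at 1:2,000, each in PBS for 15 minutes, and give both Sytox Green for matching. CellMask also binds the chip, so illuminate that one through the waveguide until the off-tissue background levels off before recording. Count puncta on the phalloidin section, after checking that the bare waveguide beside it is free of spots.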